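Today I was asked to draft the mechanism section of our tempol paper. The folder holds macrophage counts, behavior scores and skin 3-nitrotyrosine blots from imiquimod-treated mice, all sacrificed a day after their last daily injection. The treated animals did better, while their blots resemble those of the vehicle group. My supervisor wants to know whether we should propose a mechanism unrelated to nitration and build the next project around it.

I cannot rule out nitration with next-day skin. Tempol lowers this marker within half an hour, but it climbs back by 24 hours even as the animals benefit. Before we change direction, I need new tempol and vehicle mice, identically timed, with skin frozen 30 minutes after injection. I will check that disease raises the normalized whole-lane signal, then compare treatments. The time course is poorly mapped, so I will include 24-hour groups too. An early dip would establish transient action, though it would not prove what causes the benefit.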